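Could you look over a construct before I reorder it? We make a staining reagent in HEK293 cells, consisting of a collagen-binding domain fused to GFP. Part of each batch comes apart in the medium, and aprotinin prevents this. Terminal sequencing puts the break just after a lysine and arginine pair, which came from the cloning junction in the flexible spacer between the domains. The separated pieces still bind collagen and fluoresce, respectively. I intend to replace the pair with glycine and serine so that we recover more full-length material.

A map of a cleavage site tells you where a protease cuts, but it does not tell you whether the protein needs those residues. That gap matters when a native site is edited in an animal. Removing two basic residues there can produce something close to a null, despite normal expression. One therefore begins with a lone glutamine in place of the arginine before the cut, and judges the animal against knockouts of the substrate and of the protease.

Here you already know where the residues came from. They are leftovers from cloning, outside both working domains, and the reagent has no need to be cut. Preserving either would only leave a possible target, so your design is the right one.

1. Replace both residues with glycine and serine, keeping the spacer's length.
2. Express the old and new constructs side by side, and harvest on your usual day.
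3. Blot the medium for GFP to confirm that the fragment has gone.
4. Run your routine staining check, and scale up.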